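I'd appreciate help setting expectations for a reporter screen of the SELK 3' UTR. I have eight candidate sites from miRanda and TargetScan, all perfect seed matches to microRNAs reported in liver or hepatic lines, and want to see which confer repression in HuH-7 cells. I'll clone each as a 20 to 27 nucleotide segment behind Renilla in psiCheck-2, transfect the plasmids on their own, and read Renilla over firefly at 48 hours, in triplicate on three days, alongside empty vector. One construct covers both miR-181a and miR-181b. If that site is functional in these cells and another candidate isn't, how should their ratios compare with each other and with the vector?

An endogenous microRNA binding the insert should lower Renilla output, while firefly on the same plasmid corrects for delivery. Transfection reagent, medium, lysis buffer and substrates are shared across constructs, so their side effects should largely cancel. Cloning junctions could create an accidental site, but this is unlikely with such short inserts and can be checked from the sequence.

MicroRNA abundance will influence repression, and differences can be large enough to reorder functional sites. That would undermine a ranking of intrinsic site strength, but the question here is which sites work in HuH-7 cells, and sufficient microRNA is part of that. Excess reporter could also dilute a scarce microRNA's effect, so a modest plasmid dose is sensible, although this would shrink a difference without reversing it.

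The functional miR-181 construct should therefore give a lower Renilla/firefly ratio than both the nonfunctional candidate and the empty vector, which should be similar to each other. With the vector set to 1, a rough expectation is 0.6 to 0.85 for a single functional site and about 1 for the inactive one. The shared seed prevents distinguishing miR-181a from miR-181b, and loss of repression with a seed mutant would confirm the site.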